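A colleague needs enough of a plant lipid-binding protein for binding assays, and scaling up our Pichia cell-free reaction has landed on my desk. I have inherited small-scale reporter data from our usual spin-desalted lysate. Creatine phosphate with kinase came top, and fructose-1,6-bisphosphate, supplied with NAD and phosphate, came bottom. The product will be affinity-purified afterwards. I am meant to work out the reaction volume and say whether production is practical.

The volume is the target mass divided by the product of yield per millilitre and purification recovery. Before using the inherited yield, I should ask whether it comes from our best system.

Both sources were judged after desalting. That suits creatine phosphate, which works with a purchased enzyme, but probably deprives glycolysis of small molecules needed to use fructose-1,6-bisphosphate (FBP). The added NAD and phosphate do not reassure me, as they appear unable to make good the loss. Left unfiltered, Pichia lysate may make about twice as much protein on FBP as on creatine phosphate. That estimate is too weakly supported to go into my calculation, but since we purify afterwards, crude lysate is worth trying.

So the essential job is a new preparation. I'll suspend washed cells at 1 mL per gram in 30 mM HEPES at pH 7.4, 100 mM potassium acetate and 2 mM DTT, with protease inhibitors. After two cold 15-second beatings with 0.5 mm zirconia beads, I'll clarify for five minutes at 1,500 g and ten at 8,000 g. Only part will be desalted. Both parts will be tested at 35% with each source at 20 mM, with a single reporter and template-free controls.

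Next come supplements in the crude material. I'll test 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in all eight on-or-off combinations, in triplicate, dropping whatever fails to help. Our customary NAD could well cost us protein.

Because FBP interacts with magnesium, buffer and nucleotides, I'll optimise these together, plus potassium, using a central composite design with quadratic and two-way terms. I'll start around 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. I'll optimise creatine phosphate independently.

Once lack of fit and predicted R² look acceptable, I'll confirm in separate lysates and choose crude FBP unless it trails. A pilot with the actual plant protein will then supply the yield for my volume estimate.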